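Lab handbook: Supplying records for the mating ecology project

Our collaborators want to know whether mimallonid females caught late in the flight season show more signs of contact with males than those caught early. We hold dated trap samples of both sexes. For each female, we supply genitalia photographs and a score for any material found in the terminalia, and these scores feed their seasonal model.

Routine preparation extends the abdomen before imaging, which can nearly empty pouches of apparently male-derived setae and distort the seasonal scores.

1. Photograph and score the retracted tip before brushing or flushing, because lost contents cannot be scored in place later.
2. Extend gently and bottle whatever escapes, since it may be evidence.
3. Photograph again to detect losses, as nobody knows how common they are.
4. Check saved setae against the males' deciduous ones, because a match suggests transfer.
5. Never enter "unmated" for an empty pouch, because emptiness does not establish that.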